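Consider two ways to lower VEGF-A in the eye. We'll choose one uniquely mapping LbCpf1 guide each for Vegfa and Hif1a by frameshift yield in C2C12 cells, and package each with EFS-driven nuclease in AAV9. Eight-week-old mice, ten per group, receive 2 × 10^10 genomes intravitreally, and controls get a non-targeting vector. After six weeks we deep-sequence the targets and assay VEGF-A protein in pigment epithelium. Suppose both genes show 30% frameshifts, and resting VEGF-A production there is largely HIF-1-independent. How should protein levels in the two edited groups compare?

Let's count working alleles, taking the 30% as measured in the pigment epithelium we assay. For Vegfa, about 70% of copies escape frameshifts, so output should fall to roughly 70% of control. Damaging in-frame edits could lower it further, while compensation could raise it somewhat.

For Hif1a, the same editing acts only on the HIF-1-dependent share of production. If that share is roughly 10 to 20%, we lose 30% of it, or just 3 to 6% of total VEGF-A.

Could old protein mask the change? AAV expression builds over a few weeks, whereas VEGF-A turns over in hours to perhaps days. By six weeks, protein should closely track the editing we measure.

We should also consider whether weeks of nuclease expression could produce confounding cuts elsewhere. To rival the intended effect, these would have to hit a VEGF-A regulator, or impair cell health, in a sizeable fraction of cells. LbCpf1 is generally quite specific, our guides map uniquely, and even the perfect targets reach only 30% frameshifts. Mismatched sites should lag far behind, so this is unlikely to change the ranking. Shared vector and nuclease effects are covered by our non-targeting control.

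We therefore expect lower VEGF-A in the Vegfa group, roughly 20 to 30% below control, while the Hif1a group stays close to control and is probably indistinguishable from it. That would fit successful Hif1a editing in resting tissue, and leaves open an effect under hypoxia or injury, when HIF-1 contributes more.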